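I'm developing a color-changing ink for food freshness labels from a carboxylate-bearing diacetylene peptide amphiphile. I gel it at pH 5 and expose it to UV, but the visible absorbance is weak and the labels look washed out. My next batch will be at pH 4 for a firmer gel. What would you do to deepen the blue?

Go back to pH 7 and irradiate the ink as a liquid. Suppressing charge may be costing you color, because firmer assemblies apparently can lack the geometry that diacetylenes need to join.

Make 5 mM portions in unsalted water at pH 7, 5 and 9. Collect spectra over exposures from half a minute to an hour, and compare their areas between 400 and 700 nm at equal times. Narrow the pH range around the largest area, however runny that portion is. Neutral pH has only limited support across molecules, so let your own spectra settle it.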